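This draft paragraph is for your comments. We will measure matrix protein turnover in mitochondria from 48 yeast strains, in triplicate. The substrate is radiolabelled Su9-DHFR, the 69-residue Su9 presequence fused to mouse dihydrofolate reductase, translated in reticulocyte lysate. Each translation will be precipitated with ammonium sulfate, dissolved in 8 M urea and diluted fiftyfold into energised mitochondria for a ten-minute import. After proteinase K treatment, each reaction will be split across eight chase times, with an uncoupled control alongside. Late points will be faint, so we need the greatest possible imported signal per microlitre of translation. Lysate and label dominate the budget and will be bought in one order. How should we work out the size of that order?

Forty-eight strains in triplicate make 144 imports and 1,152 chase samples, plus the uncoupled controls. The volume each needs depends on the faintest band, and that band is the product of label incorporated, precursor recovered, fraction imported and fraction surviving the chase. Before multiplying, I want to know whether every preparation step increases that product.

Urea carryover is 160 mM after dilution, which mitochondria generally tolerate. Precursor stuck outside could inflate the signal, but proteinase K and the uncoupled control address that. Neither concern changes the order much.

The precipitation and denaturation deserve more thought. Unfolding normally helps because a folded domain can stall at the outer membrane. However, limited experimental evidence suggests that this depends on presequence length. A short presequence cannot reach matrix Hsp70 until the domain unfolds spontaneously, whereas 69 residues is about long enough to span both membranes and let the motor unfold DHFR. Native Su9-DHFR is known to import very efficiently, so over ten minutes urea may have little left to improve.

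The costs remain regardless. Some precursor will fail to precipitate or redissolve, and some may aggregate on dilution. A fiftyfold dilution also restricts the addition to 2% of the reaction, although concentrating the pellet can compensate. The treated material could therefore look better per count loaded while giving less imported signal per microlitre originally translated, and the latter is what you pay for. I think untreated lysate will probably match or beat it, though strains with weak import motors could be exceptions.

I would settle this with one small translation before purchasing. Split it equally, import half directly and half through the urea procedure, and compare protected mature protein per original microlitre, using wild type and your likely poorest importer. Carry both through the last chase time to find the volume that gives a quantifiable band.

Then drop the urea step unless it clearly wins. Order 144 times the measured volume for a complete chase and its control, plus roughly a fifth for repeats, with label scaled to match.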